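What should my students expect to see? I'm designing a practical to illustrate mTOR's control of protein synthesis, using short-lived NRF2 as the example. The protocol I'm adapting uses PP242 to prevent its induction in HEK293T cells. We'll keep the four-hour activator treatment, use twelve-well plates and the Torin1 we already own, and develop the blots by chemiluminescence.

Best answer: Your substitution assumes that a compound's effect belongs to its advertised target. When a reagent acts on two things feeding one outcome, the named one receives credit for both. Honey researchers face this with catalase, which removes peroxide but also blunts a separate antibacterial ingredient, methylglyoxal.

If the original protocol owes its result to a second action of PP242, Torin1 needn't share it, and your class may see a full NRF2 band.

Be prepared for that. In HEK293T cells, induction can be blocked by PP242 yet survive Torin1, rapamycin and starvation. PP242 is probably working off-target, and being short-lived doesn't make NRF2 reliant on mTORC1.

Results aren't consistent across labs, so rehearse first. Try all four treatments and vehicle, with and without activator. Begin with 250 nM Torin1, and titrate PP242 to the same loss of phospho-S6K and phospho-4E-BP1. If only PP242 removes the induction, choose another example of mTOR control, because switching back would probably teach the wrong mechanism.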